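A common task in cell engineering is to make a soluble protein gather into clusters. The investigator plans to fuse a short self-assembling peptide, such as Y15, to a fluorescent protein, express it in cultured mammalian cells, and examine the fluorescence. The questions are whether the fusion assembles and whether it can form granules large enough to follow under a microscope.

Tag position is the first decision. The familiar order of protein, linker, Y15, stop gives only weak clustering. Place all fifteen residues at the N-terminus, followed by a short glycine linker, the protein and an HA epitope. Where the N-terminus must be free, a C-terminal Y15 followed by HA performs about equally well.

The cargo then determines what can be seen. In HEK293 cells, tagged tetrameric Azami-Green makes strong puncta, whereas its monomeric counterpart clusters but looks diffuse. Counting spots therefore misses real assembly.

Fluorescence anisotropy reveals these small clusters because energy transfer between neighbors depolarizes emission. Subtract untransfected-cell background from the parallel and perpendicular intensities and calculate r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥), with G correcting detector bias. For superfolder GFP in HEK293 cells, an N-terminal tag gives about half the untagged value. Other cargoes and tags warrant the same starting layout and an assembly check.

As standard practice, tag the N-terminus, interpret images together with anisotropy, and co-express a tagged tetramer to draw monomers into visible granules.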